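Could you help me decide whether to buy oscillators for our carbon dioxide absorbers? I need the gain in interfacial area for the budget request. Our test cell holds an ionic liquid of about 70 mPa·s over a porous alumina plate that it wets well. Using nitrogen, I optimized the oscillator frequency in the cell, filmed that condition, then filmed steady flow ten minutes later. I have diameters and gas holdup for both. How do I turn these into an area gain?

You need a new steady reference before costing anything. Yours came after oscillation, which in such liquids can leave a plate making bubbles around 25–45% smaller, probably because its pores retain liquid. That would flatter your existing absorbers and could make you reject a worthwhile purchase. Waiting is unreliable, since the effect may last half an hour or until the plate is dried.

1. Empty, wash and dry the cell and plate, then refill. Keep the cell isolated during any tuning.
2. Once steady bubbling settles, measure all baseline diameters and holdups, over about as long as the oscillatory measurements will take.
3. Start oscillation, match the outlet flow, let size settle and measure again. Confirm that the change clearly exceeds projected baseline drift.
4. For each mode, calculate the Sauter diameter d32 = Σd³/Σd² and the area per dispersion volume a = 6ε/d32, where ε is fractional holdup and bubbles are roughly spherical.
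5. Base the request on the gain a(oscillatory)/a(steady) − 1.

Evidence for this memory is narrow. Compare your old steady films with the new ones to gauge it, but never pool them.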